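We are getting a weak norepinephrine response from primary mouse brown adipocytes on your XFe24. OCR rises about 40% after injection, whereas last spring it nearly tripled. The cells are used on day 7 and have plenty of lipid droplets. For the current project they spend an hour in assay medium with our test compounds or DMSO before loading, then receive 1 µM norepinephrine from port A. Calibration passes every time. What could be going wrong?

My first suspect is oxidized norepinephrine, assuming your DMSO wells are weak too. It degrades in warm medium at pH 7.4, and the pretreatment may be leaving it in the port for an extra hour. Make fresh stock, protect it from light, and dilute it just before loading, with about 100 µM ascorbate in the port solution and the pH rechecked. Calibration only checks the sensors, so it would miss this.

Next is the pretreatment itself. DMSO or extra time in assay medium can blunt the response, so keep DMSO at or below 0.1% and make that hour double as the non-CO2 incubation. Match last spring's medium too, especially fatty-acid-free BSA, which controls how much released fatty acid is available to uncouple the cells. If only the compound wells are weak, you may have real inhibition, but a compound that raises resting OCR also shrinks the percentage rise without lowering the peak. Pretreatment hides that shift, so record an untreated baseline, inject compound from port A and norepinephrine from port B an hour later, and measure the rise from the untreated baseline.

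The third possibility is the cells, since lipid droplets don't guarantee thermogenic capacity. Compare raw OCR in the DMSO wells with last spring's. A higher baseline with the same peak suggests cells that are already activated or too dense. If oxygen falls very low during measurements, seed fewer cells and measure for two minutes. A lower peak fits weak stimulation or poor differentiation.

One plate should separate these. Compare last spring's handling with the current DMSO pretreatment, giving each your usual norepinephrine, fresh norepinephrine or 10 µM forskolin, in triplicate. Follow with FCCP at your established dose, and check afterwards that the ports emptied.

Rescue by fresh norepinephrine or the old handling gives you your fix. If only forskolin works, suspect the receptors, and check for adrenergic agonists in the culture medium. If only FCCP works, look at UCP1 and lipolysis. If everything is weak, start a new prep from young mice, with minimal passaging, fresh T3 and rosiglitazone, and last spring's serum lot if you still have it.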